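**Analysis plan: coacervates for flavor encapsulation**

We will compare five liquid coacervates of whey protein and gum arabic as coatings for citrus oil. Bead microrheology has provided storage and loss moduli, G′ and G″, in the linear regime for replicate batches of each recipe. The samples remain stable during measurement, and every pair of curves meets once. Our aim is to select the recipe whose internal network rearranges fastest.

The primary outcome will be the slower time, τ₁, from a joint fit of both moduli to two Maxwell modes:

G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²]

G″ = Σ ηᵢω/[1 + (ωτᵢ)²]

Frequencies will be converted to rad/s. The equations will share nonnegative viscosities η₀ and η₁ and times τ₀ < τ₁, estimated by error-weighted least squares from multiple starts.

We will not select on inverse crossover frequency. When η₀/η₁ passes approximately 0.25, that quantity sits closer to τ₀, attributed to chain conformational motion, and can understate τ₁ by a factor of ten or more. A slowly rearranging recipe could therefore appear to be the fastest.

Residuals and an information criterion will determine whether a simpler model is adequate. Resampling batches will provide intervals, and differences within uncertainty will remain unresolved. Sweeps will be extended downward wherever they do not cover 1/τ₁.

How often this bias affects food coacervates is uncertain, so we will tabulate η₀/η₁ and τ₀ too. Recipes showing broad or power-law spectra will not be assigned a single time.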